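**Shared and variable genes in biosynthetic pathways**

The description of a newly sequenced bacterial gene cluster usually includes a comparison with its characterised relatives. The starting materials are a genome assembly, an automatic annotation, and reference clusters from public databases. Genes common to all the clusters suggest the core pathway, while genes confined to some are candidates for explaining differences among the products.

Supply antiSMASH with unannotated DNA for both the new strain and its references, and select Prodigal as the gene finder (`--genefinding-tool prodigal`). Compare the resulting proteins by similarity and gene order, adding established names last.

Reusing a default Prokka annotation is convenient but can create false absences. That program deletes coding predictions that overlap predicted RNAs, and even an unconvincing antisense tRNA is enough. Since antiSMASH calls genes only in records that have none, the deletion passes into the comparison, where a core gene may be mistaken for a variable one.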